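To measure how age affects stem cells, biologists count the organoids that mouse pituitary cells form in culture. Newborn cells seem unremarkable in adult medium but far outdo adult cells once several supplements are removed, possibly because they make their own. A routine developed around one subject can conceal what another can do.

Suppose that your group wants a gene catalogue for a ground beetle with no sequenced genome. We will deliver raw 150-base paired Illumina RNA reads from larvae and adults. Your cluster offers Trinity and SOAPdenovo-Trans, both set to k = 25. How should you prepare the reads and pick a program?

Reads feed an assembler much as medium feeds cells, and one recipe may not suit both programs. In plant data, light trimming gives Trinity a small gain but can halve the conserved BUSCO genes that SOAPdenovo-Trans recovers at this k. For beetles and longer reads, we can only suspect that it would be similarly underrated.

Settle trimming separately for each assembler. After Rcorrector, make one lightly trimmed set and one using Trimmomatic adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, even if that sacrifices about a quarter of the reads. Run both programs on both. If the suspicion holds, strict trimming should sharply lift only SOAPdenovo-Trans's BUSCO score. Before choosing, also give it the strict set at k = 21 and with multiple k-mers, where it may equal or beat Trinity.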